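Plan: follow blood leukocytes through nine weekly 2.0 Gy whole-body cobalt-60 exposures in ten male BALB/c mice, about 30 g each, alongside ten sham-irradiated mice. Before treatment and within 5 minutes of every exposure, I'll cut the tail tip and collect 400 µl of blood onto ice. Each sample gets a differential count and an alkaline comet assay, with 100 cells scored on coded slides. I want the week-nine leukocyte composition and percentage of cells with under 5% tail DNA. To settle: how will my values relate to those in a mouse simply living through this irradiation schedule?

The number that stands out is 400 µl. A 30 g mouse has roughly 2.1 ml of blood, so each sample takes nearly a fifth of it, and ten samples take almost twice its entire blood volume. The usual limit for weekly sampling is about 7.5%, or roughly 150 µl, and that assumes healthy marrow.

Could this change the leukocytes I measure? A small nick and a few microlitres would hardly matter, but this is a substantial weekly haemorrhage with a fresh wound. I should expect anaemia, iron loss, stress haematopoiesis and inflammation, probably favouring neutrophils and newly released cells. Meanwhile, each 2 Gy exposure kills lymphocytes and many of the progenitors needed to replace the loss. BALB/c mice are radiosensitive, and the combination could leave some unable to reach week nine, so I would also be selecting survivors.

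The comet result depends on which cells are present. Within five minutes of exposure, it mostly reflects initial breaks and the earliest repair. A change in cell type and age could alter the fraction below 5% tail DNA, and a rise could look like acquired radioresistance without any cell having adapted. I can't predict the size or direction of that shift confidently.

Shams bled identically will show what bleeding does to a healthy mouse. Subtracting that won't recover the effect of radiation alone, because irradiated marrow responds differently to the same demand.

My week-nine values will therefore describe irradiation plus repeated haemorrhage, and cannot stand for a mouse that is only irradiated. I'll cut sampling to about 20 µl from a small vein puncture, enough for a smear and comet slides, and stop cutting the tail tip. I'll also add irradiated and sham groups bled only at week nine, and monitor weight and haematocrit.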